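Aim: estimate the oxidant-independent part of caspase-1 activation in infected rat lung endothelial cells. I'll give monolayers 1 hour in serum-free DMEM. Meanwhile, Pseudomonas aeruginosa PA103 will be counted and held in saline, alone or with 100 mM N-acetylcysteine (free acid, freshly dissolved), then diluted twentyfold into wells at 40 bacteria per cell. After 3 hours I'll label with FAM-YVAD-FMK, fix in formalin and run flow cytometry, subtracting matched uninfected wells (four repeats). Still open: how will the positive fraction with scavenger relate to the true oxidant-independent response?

The comparison requires both sets of wells to receive an equally effective inoculum, so the holding tube matters. N-acetylcysteine free acid is a carboxylic acid with a pKa near 3.2, and saline has no buffering capacity. At 100 mM the pH will be roughly 2.1 to 2.2. Pseudomonas aeruginosa tolerates such acidity poorly, and the largely uncharged acid can also enter the bacteria and acidify their cytoplasm. Even a twofold loss of active bacteria could distort the estimate, whereas a hold of tens of minutes is likely to kill them by orders of magnitude. Because counting precedes this exposure, the nominal 40 bacteria per cell will conceal the loss.

Acid injury to the endothelium is a much smaller concern. Twentyfold dilution gives 5 mM N-acetylcysteine, which the roughly 44 mM bicarbonate in standard DMEM can absorb with a modest pH shift. The wells will therefore look normal, but neutralisation will not revive the bacteria. Serum withdrawal, probe background and formalin fixation are shared between conditions, and matched uninfected wells account for their baseline effects. That subtraction cannot correct a damaged inoculum.

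Caspase-1 activation by PA103 over three hours should depend largely on live bacteria contacting the cells and operating their type III secretion system. Dead bacteria still supply lipopolysaccharide, but that is unlikely to reproduce the response in this time.

The positive fraction with scavenger will therefore underestimate any real oxidant-independent response, probably falling close to zero after subtraction and making activation appear almost wholly oxidant-dependent. The N-acetylcysteine stock should be adjusted to pH 7.4 and added to the monolayers, with both conditions infected from one untreated bacterial suspension. Viable counts at inoculation and at three hours would then show whether the neutralised 5 mM scavenger leaves the infection comparable.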